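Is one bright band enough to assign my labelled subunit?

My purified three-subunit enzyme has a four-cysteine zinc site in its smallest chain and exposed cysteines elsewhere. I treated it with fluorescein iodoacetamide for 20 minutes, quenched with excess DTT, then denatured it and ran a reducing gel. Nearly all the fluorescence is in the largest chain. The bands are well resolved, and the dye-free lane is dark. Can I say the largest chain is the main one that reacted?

Best answer: Yes. Band position can mislead when a probe attaches by a disulfide, as rabeprazole does at zinc sites, because free thiols can strip the label or pass it between chains. That chemistry calls for brief labelling with N-ethylmaleimide present throughout.

Your iodoacetamide makes a stable thioether, which thiols do not exchange, so the dye stays where it first reacted. Labelling and then quenching was the right order. Blocking beforehand would simply cap the exposed cysteines your dye detects. Report the largest chain as the main labelled subunit under these conditions.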